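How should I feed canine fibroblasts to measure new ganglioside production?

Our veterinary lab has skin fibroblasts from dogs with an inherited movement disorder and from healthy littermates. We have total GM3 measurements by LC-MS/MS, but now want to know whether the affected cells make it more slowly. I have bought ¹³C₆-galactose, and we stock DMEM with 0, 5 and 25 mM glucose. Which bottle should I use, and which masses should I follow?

Best answer: Use the 25 mM bottle. Add 2.5 mM tracer to complete medium, skip starvation, and collect cells at several times from 7 to 38 hours.

You might expect less glucose to mean less tracer dilution, but in human fibroblasts both low-glucose and glucose-free media reportedly label much worse. Galactose is a poor fuel for these cells, so synthesis probably drops more than enrichment rises.

Follow singly charged GM3 and lactosylceramide at +6.02 and +12.04 from the unlabeled m/z, and add the two signals for each lipid. Cells convert UDP-galactose into UDP-glucose, allowing both hexoses to acquire label. If your cells behave like human ones, M+6 alone will miss over two thirds of the labeled product, even in high glucose.

The medium advice has only qualitative support, its explanation is untested, and dog cells need their own check. Try all three bottles for 24 hours with the same tracer concentration. Compare both labeled fraction and labeled amount per milligram of protein, leaving the glucose-restricted extracts undiluted because they may be faint.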